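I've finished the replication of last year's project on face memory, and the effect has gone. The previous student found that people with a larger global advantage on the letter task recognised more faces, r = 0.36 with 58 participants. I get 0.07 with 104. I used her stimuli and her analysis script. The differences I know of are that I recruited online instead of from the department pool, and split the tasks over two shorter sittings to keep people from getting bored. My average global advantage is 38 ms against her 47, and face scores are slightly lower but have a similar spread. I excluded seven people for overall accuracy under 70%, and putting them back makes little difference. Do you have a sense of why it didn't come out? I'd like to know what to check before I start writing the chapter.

My best bet is that the original overestimated a small effect. Her 95% interval is about 0.11 to 0.57 and yours is -0.12 to 0.26, and the two correlations don't clearly differ (p = 0.07). Pooled, they give about 0.18.

I'd check these in order:

1. See how fragile her result is. Plot both datasets, calculate Spearman correlations and drop each participant in turn. With 58 people, two or three can carry an effect.

2. Look at the gap between sittings. Global advantage on the letter task retests at only about 0.3 to 0.4, probably because it depends heavily on the person's state that day. Her single sitting let states such as alertness and effort influence both scores, a link your split could have removed. A stronger correlation at shorter gaps would hint at this.

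3. Estimate reliability for both tasks in both samples, using repeated random split halves with Spearman-Brown correction. If only yours is low, suspect online testing, where letter size and viewing distance vary. Your 38 ms advantage shows that the task worked, but neither that nor a high split-half means it ranks people consistently across days. Retest reliabilities of 0.4 and 0.8 would shrink a true 0.30 between traits to 0.17.

The exclusions need only a sentence. If her raw data are unavailable, check your own and start writing anyway. Report both intervals, the reliabilities, the gap between sittings and the pooled estimate, and conclude that any lasting association is probably smaller than first reported. Detecting 0.18 with 80% power would take about 240 people, so a small top-up wouldn't settle it.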